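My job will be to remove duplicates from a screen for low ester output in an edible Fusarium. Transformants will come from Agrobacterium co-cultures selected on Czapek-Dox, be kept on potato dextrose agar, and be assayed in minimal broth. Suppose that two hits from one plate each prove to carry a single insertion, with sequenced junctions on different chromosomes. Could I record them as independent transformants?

I pause at minimal selection in mixed culture, because surroundings can deliver what an experimenter thinks is absent. Medium containing platelet lysate, for instance, can trigger interferon signalling in tumour cells that nobody has deliberately stimulated. On our plates, bacteria and untransformed hyphae possibly nourish auxotrophs, which the ester screen would then favour because they grow so little. Both of my hits could be such strains.

That would mislead me if I were inferring why their output is low. But I'm only asking whether they descend from the same integration event, and my evidence is the position of the DNA. Being fed by a neighbour doesn't move an insertion to another chromosome. Two copies of one transformant would share junctions, whatever their nutritional needs.

With different single insertions, I can record them as independent and keep both on the list, with no growth tests needed for that entry.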